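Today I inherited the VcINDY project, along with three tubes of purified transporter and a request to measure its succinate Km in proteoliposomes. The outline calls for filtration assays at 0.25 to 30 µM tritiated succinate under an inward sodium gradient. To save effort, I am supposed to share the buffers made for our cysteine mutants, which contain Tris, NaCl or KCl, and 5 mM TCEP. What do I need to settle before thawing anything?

The borrowed buffers worry me most. TCEP is a reductant, but it is also a tricarboxylate, and I would be offering it to a dicarboxylate transporter in up to 20,000-fold excess. Being bigger than succinate need not keep it out. At 5 mM I should expect counts near background, at least at my lower substrate concentrations.

Even a fittable curve could mislead me. Simple competition gives an apparent Km of Km(1 + I/Ki), with I the TCEP concentration and Ki its inhibition constant. Replicates would just reproduce that bias, and I cannot correct for it because the mechanism is unsettled.

I will therefore make fresh buffers without reductant and check what the protein stock carries over. If protection is needed, my starting choices are 5 mM β-mercaptoethanol or TCEP capped at 0.5 mM. Support for those levels is limited, so I will compare each with no additive at my lowest succinate concentration, including empty vesicles and equalising pH, sodium and potassium. Any other millimolar ingredient with multiple acidic groups gets the same test. The Km series waits until the initial rates agree.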